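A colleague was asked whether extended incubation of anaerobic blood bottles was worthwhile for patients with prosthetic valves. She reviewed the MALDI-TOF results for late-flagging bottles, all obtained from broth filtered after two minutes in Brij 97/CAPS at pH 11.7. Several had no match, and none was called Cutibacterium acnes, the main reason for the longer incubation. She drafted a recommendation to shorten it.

Hold the recommendation until colonies from anaerobic subcultures of untreated broth have been identified. This buffer reportedly breaks open C. acnes, and often Neisseria meningitidis, so that filtration discards them. The unmatched bottles could contain exactly the organism she sought.

A thick wall is no assurance of tolerance, and experience varies between laboratories, so she should test every target species herself. She should seed bottles containing blood, include an Escherichia coli control, and compare direct results with colony results. The incubation decision should rest on the colony identifications.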